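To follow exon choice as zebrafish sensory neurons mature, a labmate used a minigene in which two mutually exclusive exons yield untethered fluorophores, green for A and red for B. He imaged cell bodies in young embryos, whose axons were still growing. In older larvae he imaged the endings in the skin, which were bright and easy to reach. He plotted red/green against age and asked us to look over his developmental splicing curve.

The usual approach is to measure wherever the signal is clearest, since splicing happens in the nucleus, but this assumes that a neuron has one reporter ratio throughout. In larval fly motor neurons, terminals can lean further toward the dominant exon than somata do. His switch of imaging site could therefore masquerade as maturation. The evidence comes from one fly gene, so he must measure whether fish show a shift, allowing for either direction.

First, he should rebuild the curve from cell bodies at every age, keeping endings as a separate series.

Next, he should make the opposite color assignment and image it at the same settings. For each age and compartment, the molar B:A reporter ratio is sqrt(R1 × R2), with R1 being red/green when B is red and R2 being green/red when B is green.

Finally, in fish where both sites are visible, he should calculate D = log2[(B/A in endings)/(B/A in cell bodies)] per animal. Matching signs for the two constructs point to an exon-linked shift, while opposite signs point to a color artifact.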